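A sample can cause an event and also smother the evidence. Caterpillar spit makes rice leaves produce hydrogen peroxide, which we measure by the glow of luminol. Yet small molecules in the spit dim that glow, probably by quenching, and the leaves seem unresponsive until you dialyze the spit. Now try another measurement.

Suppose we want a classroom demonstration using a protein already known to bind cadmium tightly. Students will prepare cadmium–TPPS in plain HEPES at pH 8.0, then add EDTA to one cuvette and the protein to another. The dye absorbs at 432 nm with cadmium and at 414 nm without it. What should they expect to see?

Again, what we add to provoke a change also touches the reporter, and may alter its report. For spit, read protein, and for luminol, read TPPS. The chemistry differs, because proteins bind the liberated dye and push its absorbance to longer wavelengths. With only 18 nm between the bands, expect a clear peak from EDTA and possibly none from the protein. Your students would conclude that a known binder doesn't bind.

Dialysis won't rescue this, since the culprit stays in the bag. What keeps the dye off the protein is 0.1% SDS, added to both cuvettes after the cadmium complex forms. Rehearse with about 0.05 mg/mL protein, because some binders may not tolerate detergent, and look for 414 nm to rise as 432 nm falls.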